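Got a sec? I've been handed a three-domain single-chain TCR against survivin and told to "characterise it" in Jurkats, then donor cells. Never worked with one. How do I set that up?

Establish surface expression, peptide binding and signalling in TCR-negative Jurkats, then test killing and specificity in donor cells. A three-domain receptor is usually Vα, a linker, then Vβ and Cβ, and it needs a separate Cα to assemble with CD3.

1. Get the map, peptide and restricting HLA. Check whether Cα is included and whether the constant regions are mouse or human, and ask for the parental two-chain TCR as your benchmark.
2. Use Jurkat 76 or a TRAC/TRBC knockout, ideally with CD8 and an NFAT reporter. Ordinary Jurkats have their own chains and lack CD8, which confuses the results.
3. Compare mock, scTCR alone, scTCR plus Cα, and the parental TCR. Electroporating about 5 µg of each mRNA into a few million cells is quickest. Stain the next day for CD3, Vβ and multimer. For mispairing, add scTCR plus an unrelated human α, with and without a full β from another Vβ family. Judge by the scTCR's Vβ with β present, since a lone α has no other partner and overstates the problem. Check that multimer binding holds with α, β and Cα together.
4. Coculture overnight at 1:1 with peptide-pulsed targets, using T2 cells if the restriction is HLA-A2. Titrate from 10 µM to 1 pM and read CD69 or NFAT. Include irrelevant peptide, and receptor cells alone to catch tonic signalling.
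5. Move to three donors. Activate with CD3/CD28 beads, transduce after one or two days with a vector carrying both components, and expand in 50 to 100 IU/ml IL-2. Assay around days 10 to 14, after two days' rest without beads.
6. Repeat the staining and titration, then measure interferon-gamma and killing at ratios from 10:1 to 1:1. Use unpulsed survivin-positive tumour lines with and without the right HLA, since pulsed targets don't prove natural recognition.

Activated T cells express survivin themselves, so donors with the restricting HLA can suffer fratricide. Start with donors lacking it, then compare growth in one who has it.

If Vβ appears without multimer binding, check the multimer on the parental TCR, then suspect variable-domain folding. A stabilising disulfide or the two-chain format is your fallback.

If the receptor goes further, test a nonbinding CDR3α mutant with intact parental α in donor cells. Binding above mutant plus Cα means Vα replacement, which could create new specificities.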